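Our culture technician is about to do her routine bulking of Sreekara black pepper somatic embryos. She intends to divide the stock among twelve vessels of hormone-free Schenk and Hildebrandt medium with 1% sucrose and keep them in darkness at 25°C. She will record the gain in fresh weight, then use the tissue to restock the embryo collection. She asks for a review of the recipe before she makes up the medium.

The sugar that suits black pepper somatic embryos depends on the stage of culture. Sucrose causes trouble when it is used at 3% to convert embryos into plantlets in liquid. The taproots come out weak, and about half the plants are lost in hardening, even after a rooting passage. For that stage, 3% glucose gives thick, branched roots and lets nearly all the plants survive direct potting.

This job is multiplication. It starts with embryos and ends with more embryos for the collection, and its measure of success is fresh weight. No plantlets are being formed, rooted or hardened, so the problem with conversion does not arise. Her medium is the right one for the purpose: the embryos multiply on 1% sucrose in the dark, whereas they barely multiply in 3% glucose.

The recipe is approved as written. She should make up the hormone-free medium with 1% sucrose, inoculate the twelve vessels, incubate them in darkness at 25°C and weigh the tissue on her normal schedule.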